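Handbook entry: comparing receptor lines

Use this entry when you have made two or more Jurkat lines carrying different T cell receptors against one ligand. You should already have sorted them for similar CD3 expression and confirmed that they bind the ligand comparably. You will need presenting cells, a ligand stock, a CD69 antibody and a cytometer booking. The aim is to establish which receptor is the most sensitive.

1. Start in the morning and stop cocultures after about 4 hours. Left overnight, weaker receptors can catch up as CD69 levels off, hiding even a tenfold sensitivity difference.
2. Stop the anti-CD3 controls simultaneously, because long stimulation also disguises slow lines.
3. For unfamiliar systems, try 2, 4, 6 and 20 hours, since four is only a lightly tested default. Use a time when the best responder exceeds background but is still rising.
4. Recheck any tie earlier, as both lines may already have plateaued.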